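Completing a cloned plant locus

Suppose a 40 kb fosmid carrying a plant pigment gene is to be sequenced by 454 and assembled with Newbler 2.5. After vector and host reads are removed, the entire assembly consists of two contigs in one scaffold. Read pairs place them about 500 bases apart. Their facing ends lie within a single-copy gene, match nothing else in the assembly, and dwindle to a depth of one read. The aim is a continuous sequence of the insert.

Amplify the missing stretch by PCR and sequence the product, because this gap needs new data.

Some Newbler 2.5 gaps can be closed at the computer. In assemblies of mixed Dehalobacter strains, a collapsed repeat can be the correct bridge even though its tip belongs at another locus, and the remedy is to accept the local overlap and trim that tip. Here, however, there is no other contig to place, and neither end overlaps anything. The reads simply run out within unique sequence, so ordinary finishing applies.

1. Choose one primer on each contig, pointing into the gap. Place each in well-covered sequence, roughly 150 to 200 bases from the end, since bases supported by a single read may be wrong.

2. Search both primers against the contigs and the vector to make sure that each has only one binding site.

3. Calculate the expected product by adding the gap estimate to the distance from each primer's outer end to its gap edge. With 200 bases on either side, expect about 900 bases.

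4. Amplify from purified fosmid DNA with a proofreading polymerase, alongside a control without template.

5. Run a portion on an agarose gel and look for one band near the expected size. If several appear, raise the annealing temperature or redesign the primers.

6. Purify the product and obtain Sanger reads from both directions. Remove low-quality ends, and add an internal primer if the reliable portions do not meet.

7. Align the reads with both contigs and build the consensus, including each shared stretch once. Use the traces to correct the thinly covered contig ends.

8. Map the original pairs to the joined sequence and confirm their orientation and spacing. Then replace the run of Ns with the new sequence and record the insert as complete.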